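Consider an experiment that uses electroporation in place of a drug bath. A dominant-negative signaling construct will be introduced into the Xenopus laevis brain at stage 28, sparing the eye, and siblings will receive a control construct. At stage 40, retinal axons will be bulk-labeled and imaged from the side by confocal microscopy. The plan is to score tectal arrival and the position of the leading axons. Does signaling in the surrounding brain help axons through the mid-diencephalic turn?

A bulk-labeled tract is the combined image of many axons. At any position, it contains only those that have grown at least that far. Suppose N axons reach the turn and a fraction f continue. The turn then contains N axons, and the stretch beyond contains fN.

Arrival requires only that some of those fN reach the tectum. The leading front is also set by axons that continue. Both scores can therefore stay normal while f falls substantially.

Width reflects more of the population. Assume, for this derivation, that width rises with axon number according to the same function g at both sites. Then W1 = g(N) at the turn and W2 = g(fN) beyond it, giving W2/W1 = g(fN)/g(N). This is one when all axons continue and falls as more stop. Because g is unknown and packing can change, the ratio does not count stalled axons. Normal tracts are indeed about equally wide at both sites, and partial stalling can roughly halve the second width. Such narrowing is known with brain-only dominant-negative AKT.

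To apply this, prepare roughly 15–30 brains per construct. Set landmarks, edge criteria and the measurement limit with pilot controls, and blind the lateral views. Take W1 perpendicular to the tract at the turn and W2 as the greatest width past it, using zero if nothing passes. List tracts that fall short of the turn separately. Compare W2/W1 between constructs across all well-filled brains, including innervated ones.

Next, check the packing assumption by inspecting both widths and recording bundling. Spreading at the turn depresses the ratio, while spreading afterward can hide a loss. A smaller W2 with endings at the turn points to stalling, and a later stage tests for catch-up.

Report the ratio beside the planned scores, and take narrowing relative to controls as showing that inhibition in brain tissue is sufficient to produce it.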